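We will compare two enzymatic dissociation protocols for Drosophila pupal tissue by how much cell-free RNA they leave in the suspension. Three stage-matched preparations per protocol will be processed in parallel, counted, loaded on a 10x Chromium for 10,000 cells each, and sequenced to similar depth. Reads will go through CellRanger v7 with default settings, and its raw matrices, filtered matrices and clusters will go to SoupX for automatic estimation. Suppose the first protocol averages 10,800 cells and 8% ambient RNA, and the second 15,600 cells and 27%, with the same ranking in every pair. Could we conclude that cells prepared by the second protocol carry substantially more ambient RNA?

I have 27% against 8%, with the same ranking in three pairs. Stage matching, parallel processing and similar sequencing depth make a developmental or batch explanation unlikely. But both protocols were loaded for 10,000 cells, and while 10,800 is close, 15,600 is 56% over. I need to know whether the barcodes called as cells are the same kind of object in both arms.

Small pupal cells could have been undercounted, although that would have to happen consistently with one protocol. Doublets do not explain it, since they merge cells under one barcode. The other obvious possibility is that CellRanger is admitting debris or empty droplets from the second protocol. Its default calling rescues low-count barcodes whose profiles differ from the background, and fragments generated by a dissociation can pass that test.

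That matters because SoupX accepts the filtered matrix as cells and estimates contamination from marker genes appearing in clusters that should not express them. Clusters of nearly empty droplets would look heavily contaminated and could also change which markers are selected. The excess of 4,800 barcodes is about 31% of the second set. I cannot turn that into a correction, since these barcodes would hold few molecules and the automatic estimate is not a simple average, but they could form enough clusters to move it.

Could the extra calls simply be a symptom of more free RNA? They could, so the ranking may well be right. Yet debris that fools the cell caller need not mean that real cells carry three times the contamination. Replication does not separate these readings, because a protocol-specific calling error would recur in every pair.

I would not draw the conclusion yet, as there is a real risk that miscalled droplets inflate the gap. I would redo cell calling in all six libraries, using the barcode-rank curves and removing low-count clusters without markers of their own, then recluster and rerun SoupX. If the gap persists among convincing cells, the claim stands.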